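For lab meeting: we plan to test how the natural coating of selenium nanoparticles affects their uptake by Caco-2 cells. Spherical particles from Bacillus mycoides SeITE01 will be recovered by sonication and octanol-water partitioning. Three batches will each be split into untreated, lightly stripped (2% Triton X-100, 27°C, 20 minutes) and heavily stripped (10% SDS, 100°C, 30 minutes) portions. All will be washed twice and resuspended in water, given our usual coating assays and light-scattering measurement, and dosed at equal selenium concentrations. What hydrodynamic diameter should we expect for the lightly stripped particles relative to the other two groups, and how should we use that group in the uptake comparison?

We might be tempted to draw the Triton group halfway between the other two, but light scattering measures whatever diffuses as a unit. Removing coating could shave a little off each particle, whereas losing the stabilisation that coating provides could create clusters several times larger. Because scattering strongly favours large objects, even modest aggregation would swamp the thinning.

Could we then expect size to rise steadily with stripping? That requires the treatments to differ only in strength, and they also differ in chemistry. Triton is nonionic, so it can remove stabilising material without supplying replacement charge. SDS should remove more, but any that remains adsorbed adds negative charge and may keep particles apart. Two washes guarantee neither complete removal of detergent nor redispersion of the pellet. The lightly stripped particles could therefore be the largest, though reported results on how detergent stripping changes size are mixed. Alternatively, Triton may leave enough protein to preserve the original size, while boiling promotes fusion or crystallisation of amorphous selenium in the SDS group.

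This matters because we could obtain a tidy coating gradient and attribute an uptake difference to it when the cause was aggregation. At equal selenium concentrations, clusters settle onto Caco-2 cells faster and are internalised differently. Splitting three batches controls for preparation differences, but would reproduce this artefact each time. Our measurement in water would catch some of it, although salts and any serum in the dosing medium could reorder the sizes again.

So we cannot predict an intermediate diameter, and the risk of confounding is too substantial to use the Triton group as the midpoint of a coating series. We should keep it as a separate treatment, compared with the others within each batch, and repeat the light scattering for all three in dosing medium over the exposure period. Wherever sizes diverge, we should report uptake as a combined effect of surface treatment and aggregation.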